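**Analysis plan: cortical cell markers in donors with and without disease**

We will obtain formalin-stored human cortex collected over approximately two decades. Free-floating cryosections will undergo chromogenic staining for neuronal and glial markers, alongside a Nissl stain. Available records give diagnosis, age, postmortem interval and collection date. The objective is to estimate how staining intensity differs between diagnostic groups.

Staining intensity arises from both tissue composition and what each reagent can still detect after fixation. Unadjusted comparisons therefore mislead: NeuN, Iba1 and Nissl generally decline with storage, whereas GFAP sometimes increases. Clonality does not predict resilience, so we will use mouse anti-NeuN Abcam ab104224 (1:5,000) for its ability to stain twenty-year tissue. Rabbit ab177487, adequate at one year, is liable to fail from five. Because evidence is limited and laboratories disagree, we will first verify staining at both storage extremes. Groups will be duration-matched, or each stain's donor means adjusted for fixation years.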